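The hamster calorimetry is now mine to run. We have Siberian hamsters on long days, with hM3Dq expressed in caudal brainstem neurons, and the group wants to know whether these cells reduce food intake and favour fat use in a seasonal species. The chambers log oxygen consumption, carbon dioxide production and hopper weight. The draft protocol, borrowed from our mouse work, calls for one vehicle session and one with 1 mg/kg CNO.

The single dose is what I most need to change. In mice, strong activation of brainstem neurons can produce a torpor-like state with little eating and greater reliance on fat. Hamsters are capable of torpor too, so I could get exactly the hoped-for result through general metabolic suppression. Animals lacking the receptor wouldn't expose that, since the activated neurons would be responsible.

1. I'll allow three days of chamber acclimation and record three of baseline. I'll log room temperature, because conditions below thermoneutrality encourage torpor.

2. I'll test vehicle against 0.03, 0.1, 0.3 and 1 mg/kg. This range rests on narrow evidence from male mice, so the series must tell me where the hamster threshold lies.

3. I'll take body temperature before each injection and 2 and 24 hours later.

4. With gases in ml/h, I'll compute respiratory exchange ratio (RER) as VCO2/VO2, expenditure in kcal/h as (3.941 × VO2 + 1.106 × VCO2)/1000, and fat oxidation in mg/h as 1.67 × (VO2 − VCO2). Fat can supply a bigger share of a shrinking total without any more being burned.

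5. I'll examine every hour, as expenditure may recover long before RER does.

6. I'll run the feeding tests at the lowest effective dose that preserves both temperature and expenditure, and present higher doses apart.

7. Since eating less lowers RER anyway, I'll also remove food an hour before a daytime injection and see whether RER sinks below the vehicle plateau. Slower stomach emptying could still play a part. Before calling anything satiety, I'll test conditioned taste avoidance.

If every effective dose also cools the animals or cuts expenditure, I'll describe those effects as one combined response. Even both together would only suggest torpor.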